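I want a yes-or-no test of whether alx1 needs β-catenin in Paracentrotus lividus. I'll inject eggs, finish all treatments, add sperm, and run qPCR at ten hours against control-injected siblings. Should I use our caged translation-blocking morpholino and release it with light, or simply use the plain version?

Dependence tests can mislead when a trickle of activity sustains the readout. Phages, for example, can give normal plaque counts despite bacterial defences, probably because a reduced yield still makes a plaque. In your urchin, just 20 minutes of β-catenin translation after fertilization gives roughly normal alx1 levels, even in animalized embryos, making a dependent gene look independent.

That requires a gap between fertilization and the block, however, and you add sperm last. Either reagent will be active before the translation burst begins. Caging would add irradiation and more controls to provide timing that you don't need. Use the plain morpholino in the order you describe, and expect alx1 expression to be lost.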